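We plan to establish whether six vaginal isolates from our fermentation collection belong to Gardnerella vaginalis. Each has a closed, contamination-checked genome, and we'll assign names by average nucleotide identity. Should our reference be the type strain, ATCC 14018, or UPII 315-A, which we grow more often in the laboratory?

Poor assemblies are the usual concern, but yours are closed and checked.

You are resting everything on one established stock, whose unrelated defects can leak into a result, as when a stray second mutation makes a mouse model of slow retinal degeneration look severe. ATCC 14018 does have a defect: a premature stop in its pyruvate formate-lyase gene probably explains why it secretes no detectable formate, unlike UPII 315-A. Used unverified as a metabolic representative, it would understate what the species makes.

To mislead you, though, that defect would have to move your readout. You are averaging sequence identity over a million or so bases, where one codon is negligible and enzyme activity doesn't count. Species names are also anchored to type strains. Use ATCC 14018 and run the comparison as usual.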